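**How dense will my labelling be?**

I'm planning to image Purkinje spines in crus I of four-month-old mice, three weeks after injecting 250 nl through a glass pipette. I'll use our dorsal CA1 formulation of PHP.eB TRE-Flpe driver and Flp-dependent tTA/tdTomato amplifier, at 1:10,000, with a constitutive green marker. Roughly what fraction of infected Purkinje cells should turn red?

**Best answer**

Notice that your stimulus was calibrated on a different responder. If the new one needs more, its signal can vanish even though everything is functional. Physiologists meet this in rat lymph vessels, where a pressure gradient that inhibits pumping in short segments does little in healthy long ones, probably because it produces too little shear there.

For you, the stimulus is leaky Flpe from the driver. Expect close to zero red cells in a well-infected green patch, which could pass for a defective construct.

Purkinje cells take about 1:30, or 300 times your planned driver, probably reflecting differences in copy number, promoter activity or TRE leak. That should label around one infected cell in ten, though the evidence is limited. Run replicates at 1:10, 1:30 and 1:100, calculated from titres as well as volumes. Vary the driver only, with amplifier making up 60% throughout, because having fewer genomes per cell cuts activation disproportionately. Then choose the ratio that separates arbors just outside the injection centre.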